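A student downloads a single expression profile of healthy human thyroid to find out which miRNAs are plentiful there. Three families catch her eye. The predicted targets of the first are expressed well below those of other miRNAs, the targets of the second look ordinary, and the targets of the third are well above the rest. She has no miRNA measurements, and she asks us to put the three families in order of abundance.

We can give her only part of that order. The first family is probably abundant, and she should check its downward shift with a one-sided rank sum test against all expressed predicted targets. Leave the other two tied. Within one profile, raised targets do not mark a detectably scarcer miRNA than ordinary targets do. Both miRNAs may already be too scarce to repress, and raised sets tend to have long, GC-poor 3′UTRs, so gene properties could explain the difference. To break the tie, she must measure the miRNAs.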